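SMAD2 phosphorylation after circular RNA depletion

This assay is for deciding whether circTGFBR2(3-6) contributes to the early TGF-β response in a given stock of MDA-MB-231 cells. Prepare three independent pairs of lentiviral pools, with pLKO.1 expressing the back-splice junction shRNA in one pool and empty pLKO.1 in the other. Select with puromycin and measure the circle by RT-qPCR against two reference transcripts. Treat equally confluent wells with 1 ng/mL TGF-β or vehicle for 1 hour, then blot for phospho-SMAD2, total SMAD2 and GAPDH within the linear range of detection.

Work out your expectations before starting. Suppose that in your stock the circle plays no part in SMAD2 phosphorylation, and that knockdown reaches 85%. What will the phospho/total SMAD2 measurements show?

The step I would examine hardest is the hairpin, because empty pLKO.1 controls for the virus and selection but loads no guide into Argonaute. Each half of the junction sequence also occurs in linear TGFBR2, so the guide could conceivably lower the receptor. However, a centred guide matches only about ten bases on either side, generally too few for efficient cleavage. Seed-mediated repression of another pathway component is also possible, and would recur in all three pools. It would have to remove a substantial share of a limiting component, which is possible but not the likeliest outcome for one hairpin.

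Polybrene, if used, and puromycin can stress cells, but both pools receive them, and recovered, resistant cells should signal normally. TGF-β can stick to plastic, but carrier protein and a shared dilution keep that loss small and equal.

Expect a low phospho/total SMAD2 ratio with vehicle and a clear rise after one hour of TGF-β, to about the same level in both pools. The knockdown-to-control ratio should be near 1 despite 85% depletion, with total SMAD2 and GAPDH essentially unchanged. If you do see a drop, check linear TGFBR2 and a second junction hairpin against a non-targeting one before crediting the circle.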